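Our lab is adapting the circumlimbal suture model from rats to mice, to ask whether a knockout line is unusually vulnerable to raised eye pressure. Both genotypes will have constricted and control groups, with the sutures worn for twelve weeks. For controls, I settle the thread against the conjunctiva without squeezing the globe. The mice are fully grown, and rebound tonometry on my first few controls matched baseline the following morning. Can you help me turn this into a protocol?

A quick analysis could label the knockout resistant when it is actually vulnerable. If its controls quietly developed hypertension and lost cells, the difference from its constricted group would shrink. In rats, a thread resting flat can leave pressure normal at first and roughly double it within three to five weeks, even in fully grown eyes. The evidence is limited and the cause unknown, so you need to check whether your mice do the same.

1. Train both genotypes for awake tonometry, and establish their baseline ranges.
2. Standardise the placement. The rat procedure uses 8-0 nylon, five or six subconjunctival anchors 1.5 mm behind the limbus, and a slipknot with three simple throws. Scale the thread and distance to the smaller eye, and do not count on another knot to prevent tightening.
3. Give control loops enough slack that you can see space beneath the exposed spans after the final throw. Replace any that rest flat, even if forceps fit underneath.
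4. Photograph pilot eyes and track their pressure for a minimum of five weeks, preferably longer in a new species. There is no established gap, so use the stable eyes as your template.
5. Tighten the constricted loops until they resist forceps, and confirm a spike at two minutes. Normal control values then, or next morning, do not predict later pressure.
6. Record awake pressures weekly in all four groups, at a consistent hour, for the full twelve weeks.
7. Define acceptable controls in advance. A workable rat rule is at least 80% of readings below 20 mmHg, but set your cutoff from the mouse baselines. Review individual trends, and list exclusions by genotype.
8. Breed extra mice to cover failed controls, treating the animal as the unit.

If you test vision, include the sutured controls in that comparison, since even a slack loop may reduce acuity.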